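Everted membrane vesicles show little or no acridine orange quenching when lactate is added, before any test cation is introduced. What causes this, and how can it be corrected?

Most often the vesicles are either leaky or oxidizing lactate poorly. To distinguish these, energize separate aliquots with about 0.5 mM NADH or 1 to 2 mM Mg-ATP.

If either quenches, the problem is lactate use. The L-lactate dehydrogenase of E. coli needs induction, so use fresh D-lactate at 2 to 5 mM, or twice that of DL-lactate. Neutralize it with Tris, because sodium or potassium lets antiporters dissipate the gradient as it forms. If only ATP works, respiration is limiting, so aerate the buffer and use well-aerated cultures.

If nothing quenches, check the assay with a known good preparation. Start with 50 to 100 µg protein in 2 mL of 10 mM Bis-Tris propane, 140 mM choline chloride, 5 mM MgCl2 and 1 µM acridine orange at pH 7.5, exciting near 490 nm and reading at 530 nm. Chloride matters because it relieves the membrane potential that otherwise limits pumping. Rinse cuvettes with ethanol to remove residual ionophores.

If only your vesicles fail, remake them from fresh exponential cells with a French press, keep everything cold, and freeze single-use aliquots at −80 °C in buffer containing 250 mM sucrose. Before testing cations, look for a stable quench that reverses with 10 mM ammonium chloride.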